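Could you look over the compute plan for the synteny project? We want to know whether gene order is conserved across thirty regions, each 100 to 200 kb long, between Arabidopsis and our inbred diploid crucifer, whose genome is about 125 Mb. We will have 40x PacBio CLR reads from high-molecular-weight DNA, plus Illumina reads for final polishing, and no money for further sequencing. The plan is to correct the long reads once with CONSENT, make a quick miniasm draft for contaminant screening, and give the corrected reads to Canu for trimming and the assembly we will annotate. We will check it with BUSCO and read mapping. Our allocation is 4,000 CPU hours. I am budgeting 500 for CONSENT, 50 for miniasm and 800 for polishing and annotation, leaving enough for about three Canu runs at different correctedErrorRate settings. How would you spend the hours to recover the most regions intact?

Your data should suit the question. An inbred 125 Mb genome is unlikely to suffer much haplotype splitting, and 40x long reads should give contigs well beyond 200 kb across most gene-rich sequence. Residual base errors matter little for gene order, and you have Illumina polishing anyway. The miniasm draft only serves the contaminant screen, so its roughness is harmless.

My concern is that about 2,650 hours go to three assemblies of the same corrected reads. That pays off only if the overlap threshold is what limits contiguity and CONSENT has preserved everything Canu needs, which nothing in the plan tests. Correction can shorten reads, leave uneven errors or blend similar repeat copies. If that happens at a tandem duplication or transposon in one of your regions, changing correctedErrorRate is unlikely to restore the lost information. All three runs could break at the same place and make the break look like a property of the genome. BUSCO could still look excellent, because genes on both sides would be complete.

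You also have no clear need for a separate corrector. Canu has its own, and its trimming and assembly defaults are designed around that output. Miniasm can run on raw reads. I cannot say that CONSENT would do worse on your data, but I am fairly confident that changing the correction is more informative than a third threshold setting. Canu's correction is expensive, so I would provisionally allow 1,500 hours for a complete run and check that estimate against the first batch of jobs.

I would spend 50 hours on miniasm with raw reads, protect the 800 for polishing and annotation, and run Canu once from the raw reads, set to correct all your coverage. That leaves roughly 1,650 hours. Then locate the thirty regions and count those lying on one contig with continuous support from raw reads, especially across any apparent rearrangement. If all thirty pass, go straight to polishing. If some fail, spend about 1,400 of the reserve on CONSENT and one assembly of its reads, and annotate whichever assembly recovers more regions intact.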